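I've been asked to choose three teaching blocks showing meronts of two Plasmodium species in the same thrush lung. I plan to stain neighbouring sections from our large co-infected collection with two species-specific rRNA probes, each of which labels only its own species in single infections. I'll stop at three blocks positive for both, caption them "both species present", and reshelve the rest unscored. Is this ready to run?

Cross-reaction could fake a double positive, but the single infections already answer that.

What catches my eye is that I'm viewing a mixture through two different recognition steps. Unequal detection can make a common member seem rare or absent, and probes like these can miss meronts in co-infected tissue despite good controls. That would mislead anyone who ranked the species or took a blank slide to mean absence.

My caption does neither. It rests entirely on meronts that do stain, and unlabelled neighbours can't make those disappear. At worst I'll pass over a usable block, about which I'm recording nothing, and reach for another.

The plan can run as written. I'll stain with the two probes and our routine controls, and keep the first three blocks with clear meronts of each species.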